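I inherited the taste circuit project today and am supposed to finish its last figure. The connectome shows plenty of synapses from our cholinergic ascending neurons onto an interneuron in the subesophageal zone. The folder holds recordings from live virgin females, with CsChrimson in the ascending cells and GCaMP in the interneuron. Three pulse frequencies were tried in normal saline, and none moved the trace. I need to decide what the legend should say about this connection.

I can't write "nonfunctional" yet. Ongoing inhibition could flatten all of those traces, and a fourth frequency might fail for the same reason. I'll record in saline, block inhibition for 15 minutes with 150 µM picrotoxin and 50 µM CGP54626, and restimulate in that bath while imaging the dendrites. I'll also try picrotoxin at 300 µM.

The blockers make even unconnected cells active, so driverless flies get identical treatment. Only light-locked signals missing from those controls will count. The figure will show both conditions, and if everything stays flat, I'll write "inconclusive."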